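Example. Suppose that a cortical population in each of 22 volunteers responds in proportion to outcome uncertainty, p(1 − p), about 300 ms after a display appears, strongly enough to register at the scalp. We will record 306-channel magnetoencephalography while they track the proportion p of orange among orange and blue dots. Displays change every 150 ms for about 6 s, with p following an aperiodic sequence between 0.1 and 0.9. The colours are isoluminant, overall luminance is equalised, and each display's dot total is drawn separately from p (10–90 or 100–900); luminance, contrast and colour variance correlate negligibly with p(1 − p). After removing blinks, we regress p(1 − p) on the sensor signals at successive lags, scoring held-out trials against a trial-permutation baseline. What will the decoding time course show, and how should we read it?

The permutation baseline preserves the recordings but breaks their link to every property of the sequence. Anything correlated with p(1 − p), and not just uncertainty itself, can therefore beat it.

Dot number and simple visual features are the obvious candidates. However, totals are drawn separately from p, and luminance, contrast and colour variance are nearly uncorrelated with the target. Responses proportional to these would mainly add noise. A linear response to p also contributes little, because p(1 − p) is symmetric about 0.5, provided both sides are sampled similarly.

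Change between displays cancels less completely, since extreme proportions tend to involve larger jumps. For independent, uniformly drawn values, jump size would correlate with p(1 − p) at roughly −0.3, sharing about a tenth of its variance. A strong response to change could add an early shoulder or broaden the curve, but it would have to be considerably larger than the stipulated uncertainty response to dominate. Including the preceding and following jump sizes as covariates would check this. Overlap between successive responses is otherwise manageable, because an aperiodic sequence lets the regression separate lags, with some smearing from any autocorrelation.

Decoding should therefore rise above baseline to a broad peak near 300 ms and then decline. That peak can reasonably be read as the population's signal about p(1 − p) for the display shown about two frames earlier. Its width does not directly measure processing duration, and decoding alone does not show that volunteers use the signal in their judgements.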